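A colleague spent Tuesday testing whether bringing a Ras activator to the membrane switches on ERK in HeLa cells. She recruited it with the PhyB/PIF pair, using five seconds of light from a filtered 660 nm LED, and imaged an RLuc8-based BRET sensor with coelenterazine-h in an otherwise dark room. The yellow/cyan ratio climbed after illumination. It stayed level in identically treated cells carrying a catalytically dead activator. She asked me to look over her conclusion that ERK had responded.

Her conclusion is reasonable. A ratio that rises just after a flash deserves a second look when the flash contains light near 440 nm, as it often does with CRY2. Such light can dim RLuc8 with coelenterazine-h for up to about two minutes. Because cyan falls proportionally more than yellow, the ratio goes up even without signaling.

She used filtered 660 nm light, however. That is far from both the troublesome band and the substrate's absorption peak near 435 nm, and no other lamp was on. She has no reason to change the wavelength or discard the first two minutes after the pulse. The level trace with the dead activator also ties the response to the activity of the recruited protein.

She should finish the analysis in the ordinary way. That means subtracting background from each channel, dividing yellow by cyan, and normalizing each cell to its own prestimulus mean. She can then compare the active and dead constructs across independent experiments and report the difference as activation of the ERK sensor.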